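# A cleavage-site mutation that curbs processing in one cell line can leave mature-sized protein in another

When you mutate a secreted precursor's cleavage site to keep it unprocessed, the result can depend on the host cell. Human GDF15, which is cut by furin-like proteases called proprotein convertases, is an example. Its R193A mutation lowers mature protein and raises precursor in the medium of the transfected colorectal lines SW480, HCT116 and LoVo. Yet Caco-2, another colorectal line, still yields a mature-sized band when expressing the same mutant. How much mature protein remains in each line isn't established, so the difference may be one of degree.

The usual approach is to validate such a mutant once, call it uncleavable and carry it into other lines. But if mature protein is present in the new host, that construct alone cannot tell you whether a phenotype comes from the precursor or its products.

A clean lysate blot offers no reassurance. In these colorectal lines, lysates contain almost only precursor even with wild-type GDF15, and mature protein appears mainly in the medium.

One possible reason for the Caco-2 band is cleavage at a second convertase motif, at residues 209–212. Alternatively, the cells may still cut at or near the mutated site, or the band may be their own GDF15. Size is a poor guide, since the second motif would give a product predicted to be only about 2 kDa smaller.

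To check your host, express C-terminally tagged wild type and mutant side by side, and run the conditioned media on one reducing blot. Probe for the tag, which excludes endogenous protein. A mature-sized band in the mutant lane, as well as the wild-type lane, means the block is incomplete in that line.

If that band appears, first try scanning the whole precursor, including the mature domain, for backup convertase motifs, meaning two arginines separated by two residues. This costs little, but it only identifies candidates and cannot tell you whether your host cuts them.

How far this extends to other precursors, mutations or hosts isn't established. Using the mutant as a precursor-only reagent is fine where that comparison has already shown negligible mature protein from it in the same line. In any unchecked line, assume that mature protein may be present, call the mutant processing-impaired at most, and do not credit its effects to the precursor alone.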